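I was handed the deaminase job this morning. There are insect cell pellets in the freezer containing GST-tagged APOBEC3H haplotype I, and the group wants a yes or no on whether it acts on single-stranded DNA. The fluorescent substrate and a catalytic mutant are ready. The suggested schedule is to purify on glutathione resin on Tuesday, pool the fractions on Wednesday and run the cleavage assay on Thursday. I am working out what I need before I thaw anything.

Pooling fractions means eluting, and this very fusion can lose all measurable activity on leaving the resin. A blank on Thursday would not tell me that the enzyme is inactive. I'll add substrate straight to freshly washed beads on Tuesday instead, since bound enzyme also fades in the fridge. They'll stay suspended for two hours at 37°C beside mutant beads, and then the supernatant gets uracil DNA glycosylase, alkali and a denaturing gel. The loss has not been quantified, so I'll also elute a portion and compare equal protein amounts.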